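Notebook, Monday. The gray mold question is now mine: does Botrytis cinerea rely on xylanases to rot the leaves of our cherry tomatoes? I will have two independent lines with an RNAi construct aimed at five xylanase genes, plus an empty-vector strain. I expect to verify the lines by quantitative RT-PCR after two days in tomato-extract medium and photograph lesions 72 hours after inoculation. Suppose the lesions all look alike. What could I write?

I could conclude little from that medium alone. In this fungus, a construct that silences all five xylanases in tomato extract silences just three in tomato leaves, and the remaining pair exceed wild-type expression. Normal lesions could therefore contain plenty of xylanase.

I need RNA from the 72-hour lesions themselves, with three biological replicates per strain. I'll quantify each target individually, normalize to stable fungus-specific reference genes, and compare with control lesions of that age. If even one escapes, I will neither call the family dispensable nor blame any difference solely on the silenced genes.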